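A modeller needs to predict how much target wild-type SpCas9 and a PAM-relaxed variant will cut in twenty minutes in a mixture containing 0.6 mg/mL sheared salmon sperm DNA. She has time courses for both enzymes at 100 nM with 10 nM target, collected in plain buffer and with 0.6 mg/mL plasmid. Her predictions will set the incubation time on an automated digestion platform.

Each gel lane reports cleaved target divided by total target. Suppose a fraction A₁ reacts at rate k₁, a fraction A₂ reacts at a slower rate k₂, and the rest stays uncut. Each reacting pool decays exponentially, so product accumulates as

Y(t) = A₁(1 − exp(−k₁t)) + A₂(1 − exp(−k₂t)).

Yield therefore cannot exceed A₁ + A₂, and dividing by the endpoint erases that ceiling.

Borrowing the plasmid parameters assumes that equal DNA masses preserve both rates and amplitudes. However, this much sheared genomic DNA can shrink the wild-type amplitude to about a fifth with little further change in k₁, and can leave relaxed variants without detectable product. The mechanism is unsettled, so she cannot calculate a correction.

She should titrate each DNA separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, premixing it with target and adding enzyme last. After sampling from seconds to two hours, she should fit free amplitudes, dropping the second term if it is poorly defined. The salmon DNA fits then give Y at twenty minutes. A flat curve supplies only an upper bound.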